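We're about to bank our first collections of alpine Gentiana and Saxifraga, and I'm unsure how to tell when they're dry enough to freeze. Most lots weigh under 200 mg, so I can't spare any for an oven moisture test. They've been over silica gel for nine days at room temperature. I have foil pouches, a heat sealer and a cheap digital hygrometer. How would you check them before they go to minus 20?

Measure the relative humidity of air sealed in with the seed, which uses none of it. Aim for about 15% RH at around 20 °C, with 10 to 25% acceptable. Seeds this small, thinly spread over active silica gel, are very probably dry enough after nine days.

The catch is that 200 mg is too little to control the humidity in a jar, so you would mostly measure moisture from the air and the hygrometer itself. I would therefore measure the drying container. Seal the hygrometer in beside the seed, away from the gel, and read it on two or three successive days. If it stays at or below about 20%, you can pack. For a second check, put all the lots, in their paper packets, into the smallest jar that takes the meter, without gel, and see that it stays below 25% overnight. If it rises further, refresh the gel and allow another week.

Check the meter first, because cheap ones are poor at the dry end and many stop at 10 or 20%. Over fresh gel it should fall to its lowest reading. Better still, a saturated lithium chloride slurry gives 11% and magnesium chloride gives 33%. If it proves unreliable, use a humidity indicator card covering 10 to 30%.

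Fresh gel can dry seed well below the target, so there is no benefit in leaving it for weeks, especially as alpine seed is often short lived. Pack one lot at a time, since tiny seeds regain moisture within minutes. Use a labelled, predried paper or glassine packet inside each pouch, press out the air, and seal twice. Leave the pouches overnight, inspect the seams, then freeze. A spare pouch holding an indicator card lets you check your sealing later.

Where numbers allow, split each lot so that you never open the whole collection for one sowing. Always let a pouch reach room temperature before opening it, or moisture will condense on the seed.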